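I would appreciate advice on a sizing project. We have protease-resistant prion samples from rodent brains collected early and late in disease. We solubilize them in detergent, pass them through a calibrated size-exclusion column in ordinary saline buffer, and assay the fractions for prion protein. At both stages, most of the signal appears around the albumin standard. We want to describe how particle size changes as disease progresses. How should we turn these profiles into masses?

A quick conversion would call both stages small oligomers, possibly understating the late particles' mass tenfold or more. Large prions appear to be held on the matrix until micelles from the sample dislodge them near albumin. Similar profiles could therefore hide a real difference. Late-disease particles are mostly hundreds of kilodaltons to megadaltons, while small oligomers can dominate early, as they can after in vitro amplification. This has not held in every lab, so test each stage.

1. Give priority to velocity sedimentation. Run each load and peak on sucrose gradients against monomer and size standards, matching sample density to the gradient top. Include a gradient with detergent. Truly small particles stay in the upper fractions.
2. Repeat the column run with your detergents in the buffer. Earlier elution suggests adsorption and need not mean reassembly.
3. If you add light scattering, run a detergent-only control, because micelles can overwhelm the protein signal.
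4. Wherever column and gradient disagree, publish the sedimentation bound, stating the tissue source, disease stage and standards.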